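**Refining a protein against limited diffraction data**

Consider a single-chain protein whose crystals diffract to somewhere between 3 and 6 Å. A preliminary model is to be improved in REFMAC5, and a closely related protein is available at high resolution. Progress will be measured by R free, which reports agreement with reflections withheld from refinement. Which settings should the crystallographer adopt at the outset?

Although riding hydrogens add no refined parameters, in such refinements they usually raise R free by about half a percentage point. Manual X-ray weights also usually do slightly worse than automatic ones. Among restraint schemes, homologue restraints followed by a separate jelly-body run give the lowest R free most often, though no scheme wins for most structures. Therefore specify MAKE HYDROGEN NO, retain automatic weighting, and begin with 40 cycles under ProSMART homologue restraints. Follow these with 20 jelly-body cycles (RIDG DIST SIGM 0.01), with the external restraints removed.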